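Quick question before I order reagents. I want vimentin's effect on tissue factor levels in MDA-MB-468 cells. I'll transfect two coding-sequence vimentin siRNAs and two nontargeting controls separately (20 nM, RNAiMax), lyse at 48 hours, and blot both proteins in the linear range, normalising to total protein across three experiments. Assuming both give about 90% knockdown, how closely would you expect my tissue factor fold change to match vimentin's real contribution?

I'd expect a fairly close match, with the direction reliable and the size perhaps a little understated. The remaining 10% of vimentin may still do something, and tissue factor needs time to settle after vimentin falls, so your number describes strong depletion at 48 hours. Blot noise will probably be the main limit on precision. As a rough guide, three experiments should resolve a twofold change comfortably, while a 20% change would be hard to pin down.

I did wonder whether keratins or other cytoskeletal proteins might shift too, and leave vimentin with credit it doesn't deserve. But how would that happen? If they shift because vimentin is gone, and that moves tissue factor, it is still part of vimentin's contribution, just by an indirect route. To mislead you, the siRNAs would have to alter them independently of vimentin. Intermediate filament genes are related, but two distinct, specificity-checked sequences are unlikely to share an off-target effect that moves tissue factor the same way by a similar amount. Your two nontargeting controls cover the general effects of lipid and RNA, and normalising to total protein means you aren't relying on actin or tubulin staying constant.

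So go ahead and order. Report each siRNA separately against the controls, and if the two agree, take their fold change as a good estimate of how much tissue factor depends on vimentin in these cells.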